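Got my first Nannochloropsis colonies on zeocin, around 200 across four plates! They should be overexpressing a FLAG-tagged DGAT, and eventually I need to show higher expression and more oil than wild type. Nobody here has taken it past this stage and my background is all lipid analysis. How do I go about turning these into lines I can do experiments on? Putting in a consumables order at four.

Congratulations! Pick about 48 well-separated colonies onto fresh zeocin plates, then restreak to single colonies, allowing two to three weeks per round. Expression varies widely with insertion site, so aim to finish with three independent lines.

Screen by colony PCR across the promoter and DGAT junction, so the native gene cannot amplify. Grow 12 to 24 positives in liquid and rank them by anti-FLAG western, with wild type alongside. Bead-beat the tough cells, and warm samples at 37 to 50°C, since boiling can aggregate DGAT. Confirm higher total DGAT transcript by RT-qPCR with primers recognising both copies.

Compare oil in three cultures per line, without zeocin and at matched starting density, both replete and after nitrogen starvation. Measure TAG by TLC and GC, per cell and dry weight, and record growth. Include an empty-vector line if possible. Keep backup plates, cryopreserve early, and recheck expression after a month.

For four o'clock, order zeocin, agar, medium ingredients, Petri dishes, 24-well plates, loops, PCR mix, junction primers, DGAT and reference gene qPCR primers, and 0.5 mm zirconia beads. For the western, get anti-FLAG, a matching secondary, a FLAG-positive control, protease inhibitors, gels, membrane and ECL. RNA extraction, DNase, RT and SYBR reagents can wait for the next order.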